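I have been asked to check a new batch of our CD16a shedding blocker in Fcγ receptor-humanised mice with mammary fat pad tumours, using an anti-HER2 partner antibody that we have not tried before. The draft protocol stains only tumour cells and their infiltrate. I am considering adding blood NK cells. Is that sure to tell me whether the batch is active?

No, it is not. I still want blood, because tumour staining alone could condemn a good batch. With cetuximab in subcutaneous tumours, an active blocker can rescue blood NK CD16a while tumour CD16a falls. Here that is only a risk, and my partner antibody might leave no blood loss to rescue, or even raise CD16a.

I will stain both tissues and compare antibody alone with isotype first. If blood NK CD16a falls, I will take its rescue as systemic activity. Otherwise, I will test the batch by CD16a release in culture.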